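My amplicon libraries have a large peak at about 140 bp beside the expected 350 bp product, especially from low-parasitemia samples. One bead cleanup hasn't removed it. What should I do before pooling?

That peak is most likely adapter-tagged primer dimer, which takes over when there is little parasite template. I'd do another bead cleanup at a lower ratio before pooling, because short products cluster preferentially and can consume much of the run.

Use 0.7x to 0.8x AMPure-type beads, trying it first on a couple of libraries you can spare. Bring each library to 50 µL so the ratio is accurate, add 35 to 40 µL of well-mixed, room-temperature beads, wash twice with fresh 80% ethanol, and elute in about 20 µL without overdrying. A heavy dimer peak often takes two rounds. Going much below 0.7x starts to cost you the 350 bp product, so keep the supernatants until you've checked recovery.

For weak libraries, repeated cleanups can lose too much. Combine those with similar product levels into subpools, provided they are already indexed, and clean each subpool. If dimer still dominates, cut the 350 bp band from a 2% agarose gel or use a Pippin, which separates these sizes well at some cost in yield.

Rerun the trace afterward and aim for dimer below about 1% by molarity, although a few percent is often tolerable on a MiSeq. Balance the pool using the concentration of the 350 bp peak, because Qubit and library qPCR both count dimer and would leave your weakest samples short of reads.

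Libraries with no visible product are better reamplified. Use more template, a hot-start polymerase and about half the primer concentration, and add a bead cleanup before indexing if it is a two-step PCR. For very low densities, selective whole genome amplification beforehand can help more than extra cycles. A matching 140 bp peak in your no-template control confirms dimer. If it appears only with sample DNA, suspect off-target human product and try raising the annealing temperature by 2 to 3 °C.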